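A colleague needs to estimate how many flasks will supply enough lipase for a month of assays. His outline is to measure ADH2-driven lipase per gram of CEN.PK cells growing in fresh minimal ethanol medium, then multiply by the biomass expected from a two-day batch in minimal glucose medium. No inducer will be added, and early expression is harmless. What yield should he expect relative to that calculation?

That calculation would overstate the yield and leave him with too few flasks. In CEN.PK minimal-medium batches, ADH2 stays weak after glucose runs out, with reporter expression roughly 30-fold below that on fresh ethanol. He should expect little lipase, although the GFP ratio is no conversion factor for enzyme yield.

For a 48-hour harvest, he should start with SSA1, and for 24 hours he should test both SSA1 and HXT7. Follow a pilot batch in production medium, measuring glucose, ethanol and lipase activity, then divide the total activity needed by the measured yield per flask.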